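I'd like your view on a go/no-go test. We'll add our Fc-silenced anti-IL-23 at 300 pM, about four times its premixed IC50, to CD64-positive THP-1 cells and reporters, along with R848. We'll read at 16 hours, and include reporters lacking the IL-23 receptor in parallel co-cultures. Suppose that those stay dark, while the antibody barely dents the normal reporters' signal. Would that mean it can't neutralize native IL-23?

Many would wonder whether R848 or another cytokine was driving the reporters independently of IL-23, but dark receptor-negative controls would settle that. I am more interested in your dose, which was set where binding precedes exposure and will be applied where secretion and sensing happen side by side.

Under those conditions, inhibitor and receptor race for every new molecule, hour after hour. A comfortable excess in a premix can fall short here, probably because of that race and because the target is concentrated around the cells that release it.

With THP-1 cells as the source, 300 pM may well be below your antibody's midpoint. You could reject a candidate that recognises native IL-23 perfectly well.

Expect a silenced antibody's IC50 to be about ten times higher in this co-culture, or roughly 750 pM for yours. A wild-type IgG1 would keep approximately its soluble potency, as binding to CD64 appears to compensate. Replace the single dose with twelve threefold dilutions from 100 nM, including the wild-type version if you have it. To answer the question about native cytokine directly, premix the antibody with THP-1 conditioned medium and measure its IC50 there.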